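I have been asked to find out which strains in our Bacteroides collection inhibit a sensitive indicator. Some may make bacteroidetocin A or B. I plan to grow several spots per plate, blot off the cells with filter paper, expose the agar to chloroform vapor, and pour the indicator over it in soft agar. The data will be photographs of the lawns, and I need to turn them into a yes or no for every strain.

What I need is a way to tie each clearing to its source. My instinct is to look for a halo or pick the closest spot, but bacteroidetocin producers often leave irregular streaks and patches in this assay, sometimes far from where they grew. I could throw out the active strain and keep its idle neighbor. Wider spacing is no guarantee, since the reach of the patches is unknown.

So known producers get their own plates. For the rest, I will outline each spot before blotting and read the entire lawn. Anything ambiguous stays unassigned, even if it crosses an outline.

The step that settles it is growing every possible source alone, on duplicate plates, beside a plate with no producer that is blotted, chloroformed, and overlaid in the same way. Gaps in that control mean I must fix my technique. If nothing clears, the first patch stays unconfirmed, and if I see only compact zones, I score them as usual. If stray clearing returns with just one candidate, I will record it as positive and plate it separately from then on.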